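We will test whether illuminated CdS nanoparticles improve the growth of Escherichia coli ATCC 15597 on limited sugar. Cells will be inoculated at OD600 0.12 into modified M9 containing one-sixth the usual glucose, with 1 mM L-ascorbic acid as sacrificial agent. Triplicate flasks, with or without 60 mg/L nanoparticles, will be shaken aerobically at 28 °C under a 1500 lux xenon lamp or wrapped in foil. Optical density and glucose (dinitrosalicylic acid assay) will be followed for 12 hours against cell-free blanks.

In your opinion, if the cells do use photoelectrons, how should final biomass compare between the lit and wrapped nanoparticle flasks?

Ascorbate is a potential carbon source as well as a hole scavenger, which deserves a look when sugar is limiting. At 1 mM it contains 6 mM carbon, against roughly 22 mM from glucose if the usual recipe is 4 g/L. That is not trivial on paper. However, E. coli uses ascorbate mainly under anaerobic conditions, and it is a poor substrate in aerated minimal medium. More importantly, every flask receives the same amount, so any feeding would raise the baseline in lit and wrapped cultures alike. The particle-free pair will show any effect of light alone on its use. Ascorbate feeding is therefore not a credible explanation for a gain requiring both light and particles.

If the cells use photoelectrons, the lit nanoparticle flasks should finish with more biomass than the wrapped ones. The additional reducing power would let them oxidise less glucose for energy and retain more of its carbon as cell material. The gain should be modest, perhaps only a few percent, because carbon remains limiting and 1 mM ascorbate supplies few electrons compared with the glucose.

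Both sets will probably exhaust their sugar, so the informative measure is blank-corrected biomass per glucose consumed. The expected pattern is the highest yield in the lit nanoparticle flasks, with the wrapped nanoparticle flasks close to the two particle-free controls.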